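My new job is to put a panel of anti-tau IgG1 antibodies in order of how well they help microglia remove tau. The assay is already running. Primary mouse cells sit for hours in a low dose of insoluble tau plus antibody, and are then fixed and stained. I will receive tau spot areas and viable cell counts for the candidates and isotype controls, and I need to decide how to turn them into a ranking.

I could sort from brightest to dimmest, but what would that reward? Tau is arriving and being destroyed the whole time, and I only see the remainder. An antibody that recruits Fcγ receptors can cut that remainder by about half. One that cannot recruit them may double it, apparently because its complexes get inside and are cleared badly. My list could come out upside down.

I will therefore take above-background spot area per viable cell, divide by the matched isotype from that preparation, and rank on one minus the ratio. The lowering should hold across doses and three preparations.

Dimness alone will not convince me, because an antibody might hide the epitope or keep tau outside. I need a non-mouse detection antibody against a distant site, and I want staining to come back with an effectorless variant or CD16/CD32 blockade. Lysosomal inhibition, with and without antibody, can add support.

This behaviour is documented only narrowly, so those controls will decide whether it holds in our cultures. Even then, I cannot infer benefit in vivo.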